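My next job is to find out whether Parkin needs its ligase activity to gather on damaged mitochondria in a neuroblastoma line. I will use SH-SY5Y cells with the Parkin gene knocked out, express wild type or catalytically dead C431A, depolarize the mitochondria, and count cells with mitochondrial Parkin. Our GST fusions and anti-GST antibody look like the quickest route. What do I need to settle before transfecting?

The mitochondrial signal builds up in a loop. Parkin docks on phospho-ubiquitin and deposits more ubiquitin, which PINK1 phosphorylates into further docking sites. C431A cannot feed that loop, so with HA or EGFP it is recruited less well than wild type.

That makes the tag my main decision. In Parkin-free HeLa cells after 3 hours of valinomycin, dimeric GST or oligomeric Ash lets C431A accumulate anyway through phospho-ubiquitin binding, probably because the tags self-associate. I don't know whether SH-SY5Y cells behave the same way, but if they do, our fusions would make catalysis look dispensable.

I'll therefore put both versions of Parkin in a vector with HA alone. Each gets 10 μM valinomycin for 3 hours, alongside DMSO controls, and I'll compare cells at similar expression. If wild type fails to move, or HA-C431A matches it, I'll troubleshoot before interpreting anything. If wild type moves well and the mutant poorly, I'll conclude that efficient recruitment needs catalysis in this line. The HA cloning comes first.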